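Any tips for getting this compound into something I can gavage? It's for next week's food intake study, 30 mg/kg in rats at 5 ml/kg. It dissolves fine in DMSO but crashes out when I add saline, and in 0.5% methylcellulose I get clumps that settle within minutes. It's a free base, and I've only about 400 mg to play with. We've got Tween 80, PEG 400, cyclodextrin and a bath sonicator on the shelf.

I'd make a Tween and methylcellulose suspension, since clumping suggests poor wetting. You need 6 mg/ml, and each 300 g rat uses 9 mg, so keep trials to 3 mg in 0.5 ml.

1. Grind the powder finely and work it into a paste with Tween 80 (0.5% of final volume) and a little 0.5% methylcellulose.
2. Gradually add the remaining methylcellulose and sonicate for 15 minutes, keeping it cool.
3. Prepare it fresh, stir throughout dosing, and check that it passes through your gavage needle.

If that fails, try 20% hydroxypropyl beta cyclodextrin, acidified to pH 3 to 4 to help dissolve the base. Keep PEG 400 as a last resort, because it can loosen stools and disturb feeding. Give controls the matching vehicle.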